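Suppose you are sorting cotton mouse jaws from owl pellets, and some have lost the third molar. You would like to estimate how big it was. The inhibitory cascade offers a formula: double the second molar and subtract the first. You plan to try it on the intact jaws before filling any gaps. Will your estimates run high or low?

They will do both, depending on what you measure. Cotton mouse third molars average about a tenth longer than that formula says, yet the very same teeth fall short of it in length-times-width area. Neither measure has an established claim to be the true size. So take maximum length and width on all three molars of your intact jaws. Run the prediction once with lengths and once with areas, and state which way each misses. For the damaged jaws, give two estimates, marking length as tending low and area as tending high.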